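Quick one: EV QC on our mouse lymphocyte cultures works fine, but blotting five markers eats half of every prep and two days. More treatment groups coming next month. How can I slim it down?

Keep the full five-marker panel for representative preps, and move routine batches to a short check.

1. For every prep, record live cell number, viability and particle count, or protein if you have no particle counter. These catch most failures with very little material.
2. For each batch, blot one membrane marker such as CD9 or CD81, one internal marker such as TSG101, and calnexin. At roughly 22 to 27, 45 and 90 kDa, they can share a lane if you cut the membrane. Tetraspanins usually need nonreducing conditions, so first check that the other two antibodies tolerate that.
3. Run a twofold dilution series of one good prep to find the smallest reliable load. Narrow wells help, and primaries that work in one to two hours at room temperature make it a one-day job.
4. Repeat the full panel once for each new treatment, when the isolation method or serum lot changes, and for publication. Treatments can alter the markers themselves, so pick a tetraspanin that shows in every group, and check a weak band against TSG101 before rejecting a prep. If you grow splenic B cells for a week in IL-4 alone, try CD9 against a medium blank, since CD81 and CD63 can be undetectable in good preps.

If sample numbers still overwhelm you, a tetraspanin dot blot or bead assay scales better, although it won't reveal contamination. Before next month, freeze single-use aliquots of a pooled reference prep so that every run has the same positive control.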